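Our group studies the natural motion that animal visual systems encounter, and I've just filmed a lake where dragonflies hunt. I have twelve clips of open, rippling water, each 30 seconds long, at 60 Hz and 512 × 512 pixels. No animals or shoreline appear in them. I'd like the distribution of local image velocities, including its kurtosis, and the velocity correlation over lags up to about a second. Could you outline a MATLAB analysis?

Most people would start with the default Kanade-Lucas-Tomasi tracker and then shrink its window because water deforms. Yet even the default 31-pixel window with three pyramid levels can produce big false jumps, probably by confusing similar ripples. Those jumps would raise your variance and kurtosis and weaken your correlations. I would proceed as follows.

1. Make the window much larger and use one level. This matters most, because it pools many ripples and keeps the search close, although it runs more slowly.

```matlab
tracker = vision.PointTracker('BlockSize', [129 129], ...
    'NumPyramidLevels', 1, 'MaxBidirectionalError', 8);
```

2. Leave that forward-backward limit at 8 pixels. The 0.25 pixels you might use on a dragonfly could throw away most of your lake tracks.

3. Run `detectMinEigenFeatures` on the middle frame of an interval, track 32 frames forward and 32 backward, and join the halves. This catches more short-lived features. Repeat from many seed frames to gather enough complete tracks.

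4. Calculate v(t) = x(t+1) − x(t) and subtract the mean across all trajectories before computing distributions and correlations. Removing each track's own mean would create artificial anticorrelation at long lags.

5. Before processing everything, run a short excerpt with windows of 31, 65 and 129 pixels, since my suggested values have only qualitative support. Watch the overlaid tracks, look for lone velocity spikes and note the fraction surviving. Go smaller only if jumps are just as rare, and add a level only if the tracker falls behind real motion. Synthetic footage with known motion is another check, though a rigidly sliding texture cannot prove accuracy on water.

When you write this up, explain that the window averages out finer motion and that overlapping windows give dependent samples. Retaining only complete tracks tends to lower variance and kurtosis. Your velocities describe the image, which suits a vision question, but may differ from those of the water itself.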